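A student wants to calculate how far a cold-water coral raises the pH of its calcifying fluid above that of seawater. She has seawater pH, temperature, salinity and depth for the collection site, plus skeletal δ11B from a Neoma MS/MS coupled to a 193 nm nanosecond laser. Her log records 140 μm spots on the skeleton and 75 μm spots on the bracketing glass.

**1. Which way might her pH estimate be wrong?**

It is likely to be too high. Her sample beam covered (140/75)², or about 3.5 times, the standard's area. On this system, oversized sample beams raise δ11B, whereas plasma loading would predict a decrease. Calculated pH increases with δ11B, so she would overstate the coral's pH elevation.

**2. Can she subtract a standard offset before converting?**

No. The evidence comes from one instrument, and the slope depends on material and ablation mode. She can gauge her own bias by holding glass at 75 μm, running a homogeneous carbonate in triplicate at 50, 75 and 140 μm, and calculating δ11B(d) − δ11B(75 μm). That offset may not transfer to her coral.

**3. Which values should enter the pH calculation?**

She should remeasure with coral and glass diameters within 10 μm, at the same fluence, repetition rate and mode. She should not narrow the coral beam to equalise ablated mass. Once secondary carbonates match accepted values within combined uncertainty, she can convert the new δ11B to pH and subtract seawater pH.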